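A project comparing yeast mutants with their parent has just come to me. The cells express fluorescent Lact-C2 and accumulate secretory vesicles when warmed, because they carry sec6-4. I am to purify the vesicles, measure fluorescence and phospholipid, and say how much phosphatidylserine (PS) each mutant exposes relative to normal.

What would complete loss look like? I can't assume zero fluorescence, because vesicles carry some probe signal without PS. That adds to both sides of a mutant-to-parent ratio and pulls it towards one, however carefully I match the cultures.

So every run needs a sec6-4 cho1Δ strain, unable to make PS, with the same probe in the same medium. I'll give all cultures the roughly 1 mM ethanolamine it requires. Rich medium is preferable if my mutants survive warming in it, since background in synthetic medium may approach two-thirds of the parent's reading. That number is provisional, and my control will supply the one I use.

Once I have clean vesicle peaks, I'll take fluorescence per phospholipid, subtract the cho1Δ value from both mutant and parent, and divide the first difference by the second. This presumes a common background and linearity above it.

I'll report variation across independent preparations and test against each control. A mutant at the cho1Δ level has no detectable exposed PS, provided the parent is clearly above it.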